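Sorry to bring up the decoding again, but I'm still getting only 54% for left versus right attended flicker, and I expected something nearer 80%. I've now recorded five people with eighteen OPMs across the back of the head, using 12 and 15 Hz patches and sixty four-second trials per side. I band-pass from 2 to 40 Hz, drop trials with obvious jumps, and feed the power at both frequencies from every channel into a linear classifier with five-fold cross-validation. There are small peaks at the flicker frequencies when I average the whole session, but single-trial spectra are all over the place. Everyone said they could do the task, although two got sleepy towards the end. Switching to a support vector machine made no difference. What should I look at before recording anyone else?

My best bet is that noise is swamping your features, which no classifier will fix. Flicker peaks should be obvious in a session average, so I'd work through these on your existing data.

- Per-channel power ignores phase and mixes the response with background activity. Regress out reference sensors if you have them, then build a spatial filter for each frequency using canonical correlation or rhythmic entrainment source separation, including the 24 and 30 Hz harmonics. Feed those few amplitudes into shrinkage LDA, fitting the filters within each training fold. If flicker phase is known, use the amplitude along the expected phase. If shared interference persists, try first-order homogeneous field correction before the spatial filters, though it may add little to them. It shrinks the signal too on a small patch, so judge it by the ratio of each peak to its neighbouring bins.
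- Alpha overlaps your 12 Hz tag. Attention lowers contralateral alpha while raising the flicker response, so the two can cancel. Try 15 Hz alone, and add 8 to 11 Hz lateralisation as a separate feature.
- Timing or windowing may be smearing the peaks. Check for dropped frames with a photodiode, and confirm the refresh rate suits both tags, as 60 or 120 Hz does. Analyse the last three seconds as one window, which skips the onset and holds whole cycles of both.
- Attention may have faded. Compare early and late trials in each person, although two sleepy participants wouldn't explain all five doing poorly.

The quickest way to separate these is to average trials in time for each condition, then compare each peak with its neighbouring bins. Weak peaks point to timing, stimulus or sensor placement. Strong peaks that change with attention point to your features, while strong, unchanging peaks point to the task.

If that doesn't settle it, rerun one person with each patch shown alone. That should decode almost perfectly. If it doesn't, use larger, higher-contrast patches just below fixation and move the sensors closer. If it does, add a target detection task, monitor gaze and try 15 and 20 Hz.

With 120 trials, an individual needs about 58% to beat chance, and 70% would be respectable for covert attention.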